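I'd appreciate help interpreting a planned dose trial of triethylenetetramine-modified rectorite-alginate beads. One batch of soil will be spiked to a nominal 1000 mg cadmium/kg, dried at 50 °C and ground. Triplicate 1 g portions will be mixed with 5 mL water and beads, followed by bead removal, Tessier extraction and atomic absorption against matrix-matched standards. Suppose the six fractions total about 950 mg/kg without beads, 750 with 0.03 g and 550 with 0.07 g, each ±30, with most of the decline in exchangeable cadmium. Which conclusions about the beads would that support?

I'll start with the mass balance. The control recovers about 95% of the spike, and the treated portions lose about 200 and 400 μg of cadmium, well beyond the scatter. Since the beads are removed before extraction, this implies loadings of roughly 6.7 and 5.7 mg/g, which are modest for an amine and carboxylate sorbent.

Could soil simply be leaving on the beads? That would take roughly 20–40% of the sample, or somewhat less if rich fines stuck preferentially. Such a loss would be conspicuous and would tend to lower all the fractions, so I doubt it explains much.

I also wonder about cadmium leaving in the water. Six fractions normally means that the water-soluble pool is counted alongside Tessier's five, so this isn't a missing sink if the treatment water stays with the sample. Digesting the recovered beads would confirm the balance.

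I would conclude that the beads remove cadmium in a dose-dependent way, by about 21% at 0.03 g and 42% at 0.07 g, mainly from the exchangeable, readily mobile pool. That supports their use as a retrievable sorbent in this freshly spiked slurry. It doesn't establish stabilisation of the remaining cadmium, maximum capacity or equal performance in aged field soil.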